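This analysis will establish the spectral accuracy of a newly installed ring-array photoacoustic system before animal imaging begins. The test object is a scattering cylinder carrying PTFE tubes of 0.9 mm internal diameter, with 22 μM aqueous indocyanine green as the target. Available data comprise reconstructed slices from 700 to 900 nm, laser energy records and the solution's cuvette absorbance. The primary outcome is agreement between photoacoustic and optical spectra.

Because this dye adsorbs to PTFE and apparently aggregates, disagreement alone will not fail the system. We anticipate more similar band heights and, tentatively, a redshift near 20 nm. We will rescan alongside identically housed copper and nickel sulfate and inspect cross-sections first. A ring confined to the dye will indicate adsorption. Background-subtracted means, walls included, will be multiplied by copper's cuvette absorbance over its signal at each wavelength. Acceptance will depend on calibrated nickel matching its cuvette spectrum. Any ringed, shifted dye measurement will be excluded as a reference.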